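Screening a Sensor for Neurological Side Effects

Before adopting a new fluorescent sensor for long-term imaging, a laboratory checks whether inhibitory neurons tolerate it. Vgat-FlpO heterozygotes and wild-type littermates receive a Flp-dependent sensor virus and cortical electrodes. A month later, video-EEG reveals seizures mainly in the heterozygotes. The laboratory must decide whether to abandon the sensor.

This comparison cannot implicate the sensor, because Vgat-FlpO heterozygotes may seize after injection and implantation alone. Half or more can be affected, although evidence is limited and each colony needs checking. Randomize heterozygous littermates to sensor or control virus, operate identically, and compare seizure frequencies over the same weeks. Where expression can be switched on later, allow two weeks of recovery and record at least a week of baseline EEG first. The sensor's effect is then the mean change in its group minus the mean change in control heterozygotes.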